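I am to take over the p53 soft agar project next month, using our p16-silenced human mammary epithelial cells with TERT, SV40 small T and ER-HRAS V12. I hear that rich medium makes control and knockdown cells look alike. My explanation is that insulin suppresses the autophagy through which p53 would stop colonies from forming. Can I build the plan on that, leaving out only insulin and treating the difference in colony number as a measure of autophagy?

I would be asking too much of that explanation. It is likely that the supplements relieve a stress that engages p53, and that the p53 response includes autophagy, but neither is established. Blaming insulin alone is a further guess of mine, and an insulin-only omission would need checking separately. Nor can colony numbers stand in for an autophagy measurement.

What I can build on is the behavior of the cells. Constant EGF, insulin and hydrocortisone give many colonies even with p53 intact, leaving knockdown little to add. Starting without all three separates the lines, even though that schedule hasn't been proven better in a matched comparison.

So I'll blot for p53, wash the cells, and embed them with 10% serum and none of the three. They get 500 nM 4-hydroxytamoxifen straight away. After three days, the fresh overlay will contain inducer plus 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. I'll refeed after a week and count at two.

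I will withhold all three, and frame the project around whether p53 limits colony formation after transient supplement withdrawal.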